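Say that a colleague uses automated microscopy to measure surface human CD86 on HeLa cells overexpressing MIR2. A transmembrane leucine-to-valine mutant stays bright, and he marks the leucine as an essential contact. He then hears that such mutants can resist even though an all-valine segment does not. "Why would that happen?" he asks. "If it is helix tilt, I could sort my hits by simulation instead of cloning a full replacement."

Nobody has established why. Protection depends on the surrounding sequence, and a change that protects alone can do nothing within polyvaline. Tilt is one possibility, alongside new interactions and relocation, so a tilt simulation cannot tell him which residues are essential.

He should choose the cloning. Make all 19 residues between W248 and W268 valine, and image this construct, wild type and his mutant with and without MIR2. With the replacement downregulated like wild type, he should strike out "essential contact" and record that this particular substitution impairs downregulation.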